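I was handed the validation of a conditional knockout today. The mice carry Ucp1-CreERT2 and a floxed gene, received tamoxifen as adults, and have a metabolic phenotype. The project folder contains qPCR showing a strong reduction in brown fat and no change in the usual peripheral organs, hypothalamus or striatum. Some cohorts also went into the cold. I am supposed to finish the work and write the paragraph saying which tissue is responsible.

Most people would start by adding organs to the qPCR panel, and I am tempted too. But I would only be sampling places I already suspect. This driver can recombine in a small fraction of choroid plexus cells, and I would never have put those on a metabolic tissue list. Genomic PCR cannot rescue a site I fail to collect.

Could I just grind up whole brain? Losing cells' entire share f of a transcript moves the threshold by −log2(1 − f) cycles. A 2% share gives me 0.03 cycles, which I could not distinguish from noise.

So my first job is to breed our actual line to Rosa26-tdTomato. I cannot substitute constitutive Ucp1-Cre, since its pattern may differ. I will copy our ages, tamoxifen schedule and housing temperatures, adding Cre-negative mice for autofluorescence and undosed carriers for leak.

I will look across the organs under the fluorescence stereomicroscope and then section to identify the red cells. I must take care that the plexus stays in the ventricles.

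That map will set my dissection list. Reporters can be easier to recombine than other loci, so I will test every positive site separately for our deleted allele, using an in situ probe against the floxed exon where dissection is impractical. I also need target mRNA from the cold cohorts' white fat. It may be unchanged despite browning if tamoxifen was gone before Cre appeared.

Then I will ask whether our gene does anything at an extra site that could produce the phenotype. If so, we need an independent driver or local deletion. I should keep this in proportion, because the line is highly selective and the scant plexus evidence shows only reporter labeling.

For now my paragraph will read: "Target mRNA decreased in brown fat without detectable change in the other tissues listed. We did not examine the choroid plexus, where this driver can activate a reporter in a minority of cells."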